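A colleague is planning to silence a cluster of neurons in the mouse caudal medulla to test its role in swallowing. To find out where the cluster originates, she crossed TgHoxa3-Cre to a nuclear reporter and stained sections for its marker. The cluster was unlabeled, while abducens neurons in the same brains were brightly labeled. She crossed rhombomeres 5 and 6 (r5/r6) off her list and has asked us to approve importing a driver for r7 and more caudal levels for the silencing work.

The import should wait, because r6 has not been excluded. Although called an r5/r6 driver, TgHoxa3-Cre recombines r5 and rostral r6 and misses caudal r6. Abducens neurons come from r5, so their brightness cannot reveal that gap. If her cluster arises in caudal r6, the new driver could miss it too, and normal swallowing would be misread as evidence that the neurons are dispensable.

She should first cross MafB-Cre, which covers all of r6, and Egr2-Cre, which marks r3 and r5, separately to her reporter. In matched embryos at about E11.5, she should locate the r5/r6 border from the Egr2-Cre r5 stripe and measure how far beyond it the other two drivers reach. For each animal, she should then divide reporter-positive, marker-positive cells by all marker-positive cells.

Labeling by MafB-Cre alone would suggest caudal r6, provided the neurons do not switch on MafB after differentiating. If MafB-Cre also leaves them unlabeled, and its coverage is verified, she has grounds to choose a driver outside r5/r6.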